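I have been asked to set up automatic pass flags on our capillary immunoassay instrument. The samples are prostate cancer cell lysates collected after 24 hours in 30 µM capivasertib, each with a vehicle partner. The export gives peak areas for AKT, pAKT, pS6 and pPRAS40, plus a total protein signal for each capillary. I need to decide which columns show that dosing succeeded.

I shouldn't flag a smaller AKT peak as a failure. Prolonged exposure to ATP-competitive inhibitors, including this regimen, can deplete AKT, whichever instrument measures it. I'll divide each peak by total protein, then by the corresponding vehicle value. Passing will require comparable total protein and reduced pS6, backed by pPRAS40. AKT loss will be permitted but optional. Capivasertib usually increases pAKT, though decreases occur in some settings, so about three pilot runs will establish its direction and my thresholds before I switch the flags on.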